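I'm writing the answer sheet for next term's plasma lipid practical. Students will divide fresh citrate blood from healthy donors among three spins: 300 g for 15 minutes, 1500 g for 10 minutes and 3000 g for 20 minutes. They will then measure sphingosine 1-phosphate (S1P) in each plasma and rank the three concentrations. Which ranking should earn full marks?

The usual key has S1P falling with each harder spin, but the decline can reverse. Expect the platelet-rich 300 g plasma to be much the highest, 1500 g lowest provided most platelets are removed, and 3000 g slightly above that.

The last two rank differently in different labs, so rehearse with several donors' split blood, measuring platelets and S1P. If 1500 g leaves many platelets, re-spin that plasma before freezing (15,000 g, 10 minutes) and compare again. Base the key on your rehearsal, and credit rankings supported by students' own measurements.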